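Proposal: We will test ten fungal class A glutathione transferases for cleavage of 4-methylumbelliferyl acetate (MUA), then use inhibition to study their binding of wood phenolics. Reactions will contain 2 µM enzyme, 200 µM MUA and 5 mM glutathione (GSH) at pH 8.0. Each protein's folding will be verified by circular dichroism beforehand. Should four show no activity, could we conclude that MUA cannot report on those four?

Review: Most readers would suspect misfolded protein, but the folding check addresses that. My concern is that ten distinct candidates are to be judged in a single environment. Equal treatment leaves each at a different distance from its preferred conditions, and the most distant look worse than they are. Lung biologists meet this when comparing stem-cell-derived cells with cells taken from tissue. The support cells that the latter require erode the identity of the former, so matched cultures understate their resemblance.

Here the supposedly helpful ingredient is GSH. The design could undercount usable isoforms, and the applicants might abandon good subjects for their binding work.

The conclusion would therefore not follow. Fungal class A enzymes can cleave MUA slowly with no GSH present. At 5 mM, GSH accelerates some and renders others undetectable, probably because its site overlaps the one that MUA occupies. Please assay all ten both with and without it, reading for an hour against separate enzyme-free blanks. Keep the enzyme at 2 µM, since unassisted turnover is only about 0.03–0.3 per minute. An initial slope clearly above the matching blank in either condition should count as activity. Then measure inhibition by the phenolics in the GSH-free reaction.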